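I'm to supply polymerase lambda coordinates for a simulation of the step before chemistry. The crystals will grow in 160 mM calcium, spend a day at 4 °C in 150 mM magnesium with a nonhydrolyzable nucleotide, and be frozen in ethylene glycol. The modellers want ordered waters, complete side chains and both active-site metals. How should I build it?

The crystal forms with one ingredient and is measured after being offered another. In any such swap, the final bath tells me what was available, but each pocket may or may not have released its first occupant.

Here the first occupant is calcium, and lambda's catalytic site A can remain about 70-80% calcium after a day in magnesium, for unknown reasons. If I label it magnesium, the modellers could inherit overlong bonds as the catalytic geometry. Full exchange at nucleotide-binding site B wouldn't clear it, nor would product in a companion crystal.

I'll therefore start A at 0.7 calcium and 0.3 magnesium, cap the sum at one, and refine it independently of B, keeping B-factors near those of the ligands. Those fractions rest on one crystal form, so I'll try other starts too. If the simulation needs pure magnesium geometry, I'll ask for crystals grown without calcium.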